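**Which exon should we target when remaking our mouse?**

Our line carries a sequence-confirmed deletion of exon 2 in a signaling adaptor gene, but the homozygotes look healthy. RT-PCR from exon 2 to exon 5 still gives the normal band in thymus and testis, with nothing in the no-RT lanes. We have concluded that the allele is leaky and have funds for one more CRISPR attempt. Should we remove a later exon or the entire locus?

**Best answer**

Identify that band before paying for either. An allele lacking exon 2 cannot make RNA containing it, but a retrocopy can. This is a spliced message reinserted elsewhere in the genome, often with both primer sites intact. Its RNA passes your no-RT check and would persist even if you removed the entire parental locus.

Query the available mouse assemblies with the mature mRNA and look for intronless hits. Do not dismiss a hit because expression databases omit it. Then clone the homozygote product, sequence several clones and match their variants to those loci. You can also use an enzyme that cuts only the parental amplicon, with pure parental product as a digestion control. Wild types should yield fragments, while true knockouts should yield none.

If every product comes from copies, your existing line may be fine. Check for exon skipping with primers outside the deletion before deciding. If you find parental sequence, investigate contamination, genotypes and the deletion itself.

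Healthy mice do not prove that a copy compensates, since transcription alone does not establish functional protein.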